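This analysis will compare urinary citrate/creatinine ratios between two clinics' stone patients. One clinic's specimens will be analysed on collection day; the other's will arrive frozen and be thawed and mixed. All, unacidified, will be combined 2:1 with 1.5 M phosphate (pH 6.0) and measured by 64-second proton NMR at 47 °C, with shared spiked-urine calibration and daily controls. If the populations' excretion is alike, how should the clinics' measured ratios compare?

Let's begin with what the spectrometer sees: protons on dissolved citrate, around 2.5–2.7 ppm, and creatinine, near 3.0 and 4.1 ppm. To invent a clinic difference, handling must remove one of these molecules or change how we measure its peaks.

Could freezing do that? Both molecules are chemically stable through a freeze and thaw. Cold urine can deposit calcium salts that carry some citrate, but we would need to lose roughly a tenth of the pool to matter much. The likely loss is a few percent at most in typical specimens, and mixing, mildly acidic buffer and dilution favour recovery. Bacteria can consume citrate in unacidified urine, but that needs substantial contamination and time spent warm, which same-day analysis and prompt freezing both limit.

Could we misread the peaks? Calcium, magnesium and pH shift citrate's signals, but our final 0.5 M phosphate largely evens out those differences. Neighbouring signals, such as dimethylamine and creatine, should be alike in both populations. Any partial saturation from rapid acquisition is also shared and covered by the common calibration.

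If excretion is alike, we should see similar citrate/creatinine distributions at the two clinics, within sampling and assay variation, with no meaningful offset from freezing. The comparison is sound as planned.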